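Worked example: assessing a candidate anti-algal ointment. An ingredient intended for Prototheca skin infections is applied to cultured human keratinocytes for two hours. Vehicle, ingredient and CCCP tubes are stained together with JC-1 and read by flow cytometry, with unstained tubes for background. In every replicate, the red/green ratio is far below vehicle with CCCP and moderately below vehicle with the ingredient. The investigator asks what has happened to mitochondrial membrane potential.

The result supports depolarization, and the ordinary analysis applies. Direction becomes unreadable when an uncoupler fails to lower the ratio, or when nobody has checked that it does. In Prototheca wickerhamii itself, limited evidence shows that CCCP can even raise it. Here, however, the stained cells are human keratinocytes, and CCCP lowered their ratio under the very conditions used for the ingredient. The ointment's intended target has no bearing on how they stain.

Proceed by subtracting background from each channel and calculating R = red/green. Within each replicate, divide the ingredient's R by the vehicle's R, then summarize these fold changes with their spread. Look at the separate channels as usual. Polarized mitochondria concentrate JC-1 into red aggregates, so loss of potential shifts the balance toward green monomers.

Report that the ingredient reduced the ratio, consistent with mitochondrial depolarization, and display the CCCP control beside it. Keep the result in relative units, since a given percentage drop in the ratio need not equal the same percentage drop in millivolts.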